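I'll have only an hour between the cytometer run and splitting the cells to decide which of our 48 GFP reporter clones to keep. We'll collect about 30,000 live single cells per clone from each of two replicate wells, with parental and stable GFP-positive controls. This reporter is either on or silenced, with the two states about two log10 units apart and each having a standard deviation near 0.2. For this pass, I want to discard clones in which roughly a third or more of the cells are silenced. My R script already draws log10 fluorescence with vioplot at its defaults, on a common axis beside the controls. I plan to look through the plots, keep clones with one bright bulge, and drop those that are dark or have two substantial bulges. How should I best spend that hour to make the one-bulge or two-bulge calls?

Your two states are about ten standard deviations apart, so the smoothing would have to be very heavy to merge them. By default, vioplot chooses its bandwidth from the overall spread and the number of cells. Could an automatic choice hide anything you would act on? It could if you were looking for a rare subpopulation, or for two overlapping states with only a slight dip between them. Here you are looking for at least a third of the cells, sitting a hundredfold below the rest with almost nothing in between. Generous smoothing may fatten the bulges and thicken the neck, but that split will remain visible without your needing to know the exact bandwidth.

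Since the two states have similar spreads, the widths within each violin roughly track their cell numbers. At one third silenced, the dark bulge should be about half as wide as the bright one. Your eye may not separate 30 from 36 percent, but either call fits a rough cutoff.

Use the script as it stands and look through the 48 pairs of wells, with the parental and positive controls marking dark and bright. Keep clones with one dominant bright bulge in both wells, and drop those that are dark or have a substantial dark bulge. That should fit comfortably within the hour.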